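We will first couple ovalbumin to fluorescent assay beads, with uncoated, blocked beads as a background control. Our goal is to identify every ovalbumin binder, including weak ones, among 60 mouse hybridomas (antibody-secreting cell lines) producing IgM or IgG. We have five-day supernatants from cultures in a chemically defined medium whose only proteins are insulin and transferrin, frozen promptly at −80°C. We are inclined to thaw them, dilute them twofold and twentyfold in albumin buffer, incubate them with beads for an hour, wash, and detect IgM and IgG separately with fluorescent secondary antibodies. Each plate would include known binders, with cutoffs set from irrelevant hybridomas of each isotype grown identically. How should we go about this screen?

Weak binders are the ones most easily lost, so I start with whether enough antibody reaches the beads. Five-day hybridoma supernatants typically contain several to tens of micrograms per millilitre. Taking ten, a twofold dilution gives about 30 nanomolar IgG or 5 nanomolar IgM. Even a micromolar IgG would occupy a few percent of the sites through single-arm binding. Washing would strip such contacts, but ovalbumin packed on a bead lets IgG hold on with two arms and IgM with several, greatly slowing release. That favours detection of weak antibodies.

Storage is my next concern, because the medium has little protective protein and IgM can aggregate on freezing. Plastic adsorbs a few tenths of a microgram per square centimetre, a small share of the antibody in a typical aliquot, and insulin and transferrin compete for that surface. Prompt freezing at −80°C followed by one thaw usually preserves most binding activity. A modest loss would lower signals without being likely to erase them.

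Sticky IgM could instead create false positives. The blocked beads reveal binding to the bead surface or blocker, and irrelevant hybridomas grown identically set the background for each isotype in the same medium. Albumin in the diluent should reduce sticking without competing for specific antibodies, since serum albumin is unrelated to ovalbumin, which is a serpin.

Finally, very concentrated antibody could suppress the signal by soaking up the secondary reagent, but the wash removes free antibody before detection, and the twentyfold dilution provides a second reading. Each supernatant holds a single clone's antibody, so IgM cannot crowd out IgG as it might in serum. The known binders will expose a failed coupling or detection step.

Nothing here gives me reason to alter the screen, and I am fairly sure it will pick up weak binders as well as strong ones. Thaw the supernatants and run it as you propose.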